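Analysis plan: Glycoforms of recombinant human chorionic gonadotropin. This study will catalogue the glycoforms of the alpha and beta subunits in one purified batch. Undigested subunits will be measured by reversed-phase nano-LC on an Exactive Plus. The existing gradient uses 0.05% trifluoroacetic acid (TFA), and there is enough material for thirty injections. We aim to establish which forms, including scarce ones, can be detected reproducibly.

All Ion Fragmentation (AIF) will be enabled at its lowest energy, 10 eV. This matters most because TFA clings to proteins, dividing each glycoform's signal among peaks that can be mistaken for others. AIF is expected to lower these adducts by about an order of magnitude. In-source collision-induced dissociation (CID), the customary remedy, may leave them intact at its 100 V ceiling. The two scales differ, and the nitrogen-filled collision cell may deliver energy more effectively.

**Conditions.** We will run 0.05% TFA and 0.05% difluoroacetic acid (DFA), each with and without AIF, in triplicate. DFA with AIF should be almost free of adducts. Half-strength TFA and mixed acids are excluded because both retain them.

**Measurement.** Three reference glycoforms will span high, medium and low abundance. Each intensity will be the sum of the three leading isotope peaks across the three leading charge states. Charge states will be chosen per condition, as DFA adds roughly one charge. Satellites will be summed identically at m/z offsets of n × 113.993/z (TFA) or n × 96.002/z (DFA), for n = 1–3 and charge z. We will report unadducted intensity and the adducted-to-unadducted ratio.

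**Selection.** We will adopt the condition with the most glycoforms showing clean, non-overlapping isotope patterns above 10,000 in all three runs. DFA may advance elution and partly merge the subunits. If this is unacceptable, TFA with AIF is the fallback, since 0.1% DFA can restore separation but sacrifice weak species.

**Integrity.** Runs with and without AIF will be examined for increased sialic acid loss at 291.095 Da. Similar charge distributions alone will not establish that glycans survived.

**Limitations.** The approach is not widely validated, and in-source CID succeeds on some systems. We will therefore test it at 0 and 100 V under otherwise identical conditions. Compositions inferred from intact mass will remain provisional.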